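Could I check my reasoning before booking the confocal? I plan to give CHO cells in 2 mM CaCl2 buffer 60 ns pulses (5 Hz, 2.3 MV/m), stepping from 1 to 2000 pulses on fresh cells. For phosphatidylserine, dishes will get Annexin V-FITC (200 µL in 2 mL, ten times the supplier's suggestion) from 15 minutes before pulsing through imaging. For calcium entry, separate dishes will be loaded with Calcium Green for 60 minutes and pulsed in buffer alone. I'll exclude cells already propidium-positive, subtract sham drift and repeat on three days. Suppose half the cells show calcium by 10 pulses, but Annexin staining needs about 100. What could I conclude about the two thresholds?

The pulses and calcium concentration match, so the difference I'd think about is the concentrated Annexin, which only one set of dishes receives. Could it make those membranes harder to perturb? It would have to coat them substantially before pulsing, but Annexin needs exposed phosphatidylserine to bind well, and healthy CHO cells have very little on the outer leaflet. Even at ten times the usual dose, it is probably well below micromolar and stays almost entirely in solution. Appreciable binding follows the exposure you are measuring, so I can't see it creating a tenfold gap. If anything, plentiful probe helps you detect exposure sooner.

Fresh cells prevent doses accumulating, the shams handle drift, and the propidium exclusion removes damaged cells that would stain anyway. I'd book the confocal.

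With that result across three days, you could conclude that a detectable calcium rise has a roughly tenfold lower pulse threshold than detectable phosphatidylserine exposure under these conditions. Around 10 pulses, many cells therefore show calcium without measurable phosphatidylserine externalisation.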